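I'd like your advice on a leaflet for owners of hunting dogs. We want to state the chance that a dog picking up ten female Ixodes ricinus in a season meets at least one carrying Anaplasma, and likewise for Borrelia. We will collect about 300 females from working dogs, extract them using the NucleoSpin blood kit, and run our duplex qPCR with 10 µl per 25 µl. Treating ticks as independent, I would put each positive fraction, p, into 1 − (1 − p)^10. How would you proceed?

Taking the first-pass fraction as p could make your leaflet understate exposure. Extracts from ticks removed from dogs can completely block either target at 10 µl, so infected ticks get counted as clean. If a true p of 0.15 were read as 0.10, you would print 65% instead of 80%.

Labs disagree on this effect, so measure it in your extracts. After screening in duplicate, pick about 20 negatives, from flat through engorged. Add both targets to the master mix at a modest level that amplifies reliably alone. Test each extract at 10 µl and 2 µl against a spike-only control, noting failures and delays for each organism.

Should nothing be inhibited, use your original p and maintain spot checks. Should inhibition survive at 2 µl, try diluting more or re-purifying, and respike. If 2 µl fixes it, rerun everything negative for either organism at 2 µl, unspiked. Keep the 10 µl positives, which include light infections that the smaller volume can miss, and put the combined positive fraction into your formula.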